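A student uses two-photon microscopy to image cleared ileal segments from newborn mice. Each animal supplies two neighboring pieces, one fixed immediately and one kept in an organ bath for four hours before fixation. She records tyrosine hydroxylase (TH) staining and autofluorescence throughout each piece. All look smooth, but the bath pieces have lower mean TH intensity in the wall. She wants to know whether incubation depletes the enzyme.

Such readings can arise from enzyme loss, but also from handling that detaches outer muscle or leaves unequal amounts of mesenteric nerve attached.

**Why is a smooth appearance insufficient?**

When muscle comes away, the heavily innervated myenteric plexus leaves too. The uncovered submucosa resembles an ordinary outer surface, even in optical sections. Extra handling could therefore mimic depletion.

**How should she choose what to measure?**

Blinded to treatment, she should generate 3D surfaces from both channels and examine every side for interrupted muscle. She should accept only wall containing both plexuses in full, myenteric and submucosal, however faintly they stain. Keeping TH visible lets her follow and remove bright incoming bundles that an autofluorescence outline could retain. After excluding lumen and mucosa, she divides summed original TH intensity by the volume kept.

**What would support depletion?**

Lower intensity with similar fiber length in the same intact regions would support it. How much peeling and bundles distort the mean is not established, so she should compare results before and after trimming.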